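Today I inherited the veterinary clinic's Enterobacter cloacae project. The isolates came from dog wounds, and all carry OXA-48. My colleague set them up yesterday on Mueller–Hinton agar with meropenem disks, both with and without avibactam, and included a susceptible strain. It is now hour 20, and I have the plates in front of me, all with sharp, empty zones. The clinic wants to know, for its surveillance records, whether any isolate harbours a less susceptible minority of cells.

Most people would write "none found" and discard the plates. But slow survivors could still be invisible, so I will write "undetermined", take photographs and reincubate until hour 40. Enterobacter colonies inside a meropenem zone will mean positive, and continued absence will mean screen-negative. Could the drug simply decay meanwhile? I will keep the susceptible strain and avibactam disks going just as long, since clear zones there would argue against that. Growth inside the control zone means starting again. Evidence for this timing is slim, so I will check positives by population analysis profiling.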